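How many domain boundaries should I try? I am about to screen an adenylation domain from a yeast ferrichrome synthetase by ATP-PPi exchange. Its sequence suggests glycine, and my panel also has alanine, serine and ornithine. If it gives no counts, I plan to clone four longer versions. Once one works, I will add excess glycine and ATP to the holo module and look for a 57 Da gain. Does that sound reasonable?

Start with the one you have. The glycine-activating second module of Aspergillus nidulans SidC works in vitro yet shows no exchange, and with excess substrate it attaches several residues, masking the 57 Da gain. Whether homologues share this is unsettled, so use assays that cover both outcomes.

Follow a blank with hydroxylamine trapping, which, unlike exchange, needs no reverse reaction. Make up 150 µL of 10 mM amino acid, 300 mM hydroxylamine, 30 mM MgCl2 and 50 mM Tris, and add 150 µL of 20 µM enzyme, 20 mM ATP and 100 mM Tris, all at pH 8.0. Give it 16 h at 30 °C. Stop with 300 µL of 10% FeCl3·6H2O and 3.3% TCA in 0.7 M HCl, spin, and read at 540 nm against blanks.

For MS, treat 100 µM holo module with 200 µM each of glycine and ATP in magnesium buffer for 10 min at 25 °C to favour single loading. Run 1 mM glycine with 5 mM ATP alongside to reveal any chain building.

Save the four longer clones until trapping, repeated beside a known active domain and its substrate, gives colour only in that control.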